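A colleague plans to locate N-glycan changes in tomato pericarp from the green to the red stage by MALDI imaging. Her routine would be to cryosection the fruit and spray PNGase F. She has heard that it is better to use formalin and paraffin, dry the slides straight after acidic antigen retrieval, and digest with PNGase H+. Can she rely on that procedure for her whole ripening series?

It is a sound starting point, though tomato could respond differently. Without fixation and embedding, frozen soybean nodules show no identifiable glycans; with them, dozens appear. PNGase H+ with no water exchange also recovers more compositions than ordinary PNGase F processing. Still, results vary among labs, and an adapted frozen method might do as well. She should compare glycan counts and locations in matched frozen and paraffin pericarp, using one enzyme batch. If paraffin works, she should use it for the series unless frozen sections match it.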